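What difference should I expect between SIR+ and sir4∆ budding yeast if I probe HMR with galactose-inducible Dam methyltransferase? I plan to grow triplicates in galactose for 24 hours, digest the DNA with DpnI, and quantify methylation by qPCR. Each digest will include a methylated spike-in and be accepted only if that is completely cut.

Incomplete digestion is what most people would query, but your spike-in covers it.

I'd question reading a cumulative signal only once, a day after starting it. When a fast process nears its limit, a slow one can draw level. T cell receptors of very different sensitivity can give equal amounts of the activation marker CD69 overnight, although they separate at four hours.

Your accessible sites may fill up while the silenced ones go on collecting methyl groups. I suspect that you'll see a modest difference and underrate the protection, though I can't give a figure for Dam.

With T7 polymerase as the probe, HMR is known to hold well and then leak: expect roughly 200-fold repression at two hours, but less than threefold in galactose-grown cells. To see whether Dam behaves similarly, pre-grow in 2% raffinose, take an uninduced sample, add 2% galactose, and collect at 0.5, 1, 2, 4 and 8 hours as well as 24. Catch-up should appear as a narrowing gap. Compare the strains while sir4∆ methylation is above background and still rising.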